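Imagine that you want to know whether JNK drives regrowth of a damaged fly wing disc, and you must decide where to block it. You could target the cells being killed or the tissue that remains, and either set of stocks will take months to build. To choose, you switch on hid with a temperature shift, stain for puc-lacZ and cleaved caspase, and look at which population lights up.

Your incubator schedule can make that choice for you. Dissect straight after a short pulse, and the reporter has barely appeared. Induce for sixteen hours and allow recovery, and the dying cells have largely lost it, so you would wrongly build stocks for survivors alone. Instead, give six hours at 30 °C and six at 18 °C. You kill fewer cells, but you can see the response in both populations. Those hours are rough guides from qualitative images, so check a few recovery times before you set up the crosses.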